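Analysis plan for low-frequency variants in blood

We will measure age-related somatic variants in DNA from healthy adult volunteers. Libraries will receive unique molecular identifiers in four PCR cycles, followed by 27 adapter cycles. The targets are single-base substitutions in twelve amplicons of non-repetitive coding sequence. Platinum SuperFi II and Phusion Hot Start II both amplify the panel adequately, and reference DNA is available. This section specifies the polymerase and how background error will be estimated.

Fidelity is a poor guide when targets are tandem repeats, where similar barcoding enzymes can differ about twofold in slippage and consensus preserves the difference. Our amplicons are non-repetitive and our endpoint is substitution, which fidelity does predict. We will therefore choose on fidelity as usual and use SuperFi II, without a stutter comparison. Consensus will require three reads per family. At each position in the reference DNA, background will be the number of incorrect consensus bases divided by consensus depth, and variants will be called only when they significantly exceed it.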